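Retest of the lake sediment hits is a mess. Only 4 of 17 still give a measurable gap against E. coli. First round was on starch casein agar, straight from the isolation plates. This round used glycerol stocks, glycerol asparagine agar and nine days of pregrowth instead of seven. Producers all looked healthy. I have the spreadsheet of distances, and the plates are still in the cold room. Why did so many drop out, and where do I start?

The medium change is the likeliest cause. Antibiotic production depends strongly on carbon and nitrogen sources, so healthy growth on glycerol asparagine says little about activity.

Start with the stored plates. Check that E. coli grew well far from the producer, since it can be thin on defined agar, and look for partial inhibition scored as zero. Read the whole streak, as a bare stretch beyond growth next to the producer may also be inhibition, if it recurs with even swabbing. Then sort the spreadsheet by original gap. Losing mostly 2 to 3 mm hits suggests borderline activity, while losing large ones suggests a real change.

Next, run all 17 from stocks on both media at seven days, in duplicate, with E. coli at 0.5 McFarland and producer-free control plates. Give them one passage on starch casein first, and add a nine day set if you can.

- If activity returns only on starch casein, it was the medium, so keep screening on that.
- If it returns on both, recovery from freezing or timing was responsible. Keep the extra passage and seven day pregrowth.
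- If it returns on neither, the original culture may have been mixed, or you stocked a poor producer. Streak out the stock and any surviving original plate, and test several colonies of each type.

For any still negative, try agar plugs from 5, 7 and 10 day cultures before dropping them. Meanwhile, move ahead with the four that worked on both media.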